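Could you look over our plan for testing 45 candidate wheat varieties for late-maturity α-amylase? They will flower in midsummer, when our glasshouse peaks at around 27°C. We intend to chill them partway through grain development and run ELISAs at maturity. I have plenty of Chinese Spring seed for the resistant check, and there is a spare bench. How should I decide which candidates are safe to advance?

A wheat that reads negative without chilling can read positive when chilled after warm growth. Chinese Spring, a tall with 7B (LMA-1) resistance, is one such wheat, so a limit based on it could advance susceptible candidates.

Above all, obtain two negatives that usually withstand the shock, such as Hartog and Janz. Add susceptible tall and semi-dwarf checks. Chill replicates of every check with the candidates about 28 days after anthesis, noting the temperature drop, and leave matching replicates on your spare bench.

Repeat the experiment unless both negatives remain near their unchilled readings and the chilled susceptibles stand well above them. Then set this run's limit at the chilled negatives' mean log optical density plus three standard deviations, a convention you should validate locally.

Use Chinese Spring only to gauge baseline and severity. Experience elsewhere is mixed, so see whether yours actually rises.

Finally, retest marginal tall failures. Since this treatment can reshuffle rankings, give summer-only failures an unchilled test at 22–23°C days and 15°C nights before dropping them.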